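Read hastily, equal maze scores in light-stimulated and control mice mean that the targeted neurons don't matter. But light during the delay and test can drop even controls, which lack the light-sensitive protein, to chance, possibly by distracting them. No preference remains to be abolished. I take from this that a sham can spend the range that a treatment needs.

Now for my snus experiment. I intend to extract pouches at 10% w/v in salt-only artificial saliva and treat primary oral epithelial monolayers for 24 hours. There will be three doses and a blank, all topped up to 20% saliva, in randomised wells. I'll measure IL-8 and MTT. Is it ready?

My zero dose is also a substantial intervention, and could move the readout toward its limit. The saliva is my light, and the blank wells are my control mice, though I'd be approaching a ceiling and they hit a floor. A flattened dose curve would tempt me to call snus harmless.

The maze can't tell me whether saliva does this. That is a separate, unexplained fact, on slender evidence: at 5–20%, the salt-only recipe can increase monolayer IL-8 dose-dependently, up to some 15-fold, with MTT unchanged. Three-dimensional tissues show no consistent increase.

I'll pilot 1, 2.5, 5, 10 and 20% blank beside medium alone, then hold all doses at the highest percentage meeting my preset tolerance. A known inflammatory stimulus must still give a clear response there. If no percentage passes, I'll pilot full-thickness tissue with complete saliva.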